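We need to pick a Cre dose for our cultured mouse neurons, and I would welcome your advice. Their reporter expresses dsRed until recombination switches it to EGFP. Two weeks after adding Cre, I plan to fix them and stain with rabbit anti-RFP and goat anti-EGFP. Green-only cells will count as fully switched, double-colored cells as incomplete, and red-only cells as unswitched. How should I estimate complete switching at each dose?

Your estimate depends on green cells being able to score as red-negative. One goat anti-EGFP plus rabbit anti-RFP combination stains EGFP-only cells red too, while sparing dsRed cells any false green. Complete switches would look incomplete, even with perfect-looking no-Cre wells. Put neurons that express EGFP and have never carried dsRed through your whole stain and imaging routine, alongside no-Cre cells. If the EGFP neurons show red, move to another antibody combination and verify that it disappears. With both controls clean, divide green-only cells by all labeled cells and choose your dose from that fraction.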